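Picking yeast colonies after CRISPR is meant to recover edited cells. When the plasmid contains two GAL1 promoters, however, choosing the most vigorous colonies tends to recover failures. Recombination between the promoters probably deletes editing machinery, relieving those cells of the cutting and repair that slow the others.

Injecting an invasion-selected cancer line into mice is meant to test the selected cells. But the line still contains ordinary cells, which can outgrow them and form almost every tumour. Unless a heritable marker is tracked, the wrong cells get the credit.

Both procedures let a mixed population compete, and then mistake the winner for the intended subject. Users of our screening service can face that difficulty when choosing cells.

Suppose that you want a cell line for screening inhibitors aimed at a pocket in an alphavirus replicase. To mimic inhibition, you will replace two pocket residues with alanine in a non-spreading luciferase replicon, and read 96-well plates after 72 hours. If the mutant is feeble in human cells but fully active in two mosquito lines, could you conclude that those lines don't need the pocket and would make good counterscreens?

Each well gives the RNA three days to compete. A genome that recovers the pocket is relieved of its burden like the vigorous yeast, and its output is misattributed like the tumours. Unlike the leftover cancer cells, it needn't be present initially, because the polymerase makes errors. Clean input is therefore insufficient. You could end up rejecting true pocket inhibitors because they also work in your counterscreen.

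A double-alanine replicon can become largely wildtype over 48 to 72 hours in one host's cells while staying mutant in another's. Agreement between two mosquito lines doesn't exclude this. Before calling the pocket dispensable, submit input and DNase-treated RNA from both lines at 24, 48 and 72 hours for RT-PCR and sequencing. At each altered base, divide wildtype peak height by summed peak heights, remembering that variants below 10 to 20 percent may be missed. If that fraction rises, the pocket matters there too, and the line should not be your counterscreen.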